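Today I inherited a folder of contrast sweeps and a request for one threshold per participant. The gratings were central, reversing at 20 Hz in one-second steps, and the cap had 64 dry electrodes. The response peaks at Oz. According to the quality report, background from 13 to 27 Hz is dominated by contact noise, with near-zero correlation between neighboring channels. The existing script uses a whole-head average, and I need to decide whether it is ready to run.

My first thought is that an Oz peak might call for a reference made from Oz and its four neighbors. That pays off when those sites carry the same background, which a whole-head average would leave behind and local subtraction would cancel.

But these channels have essentially uncorrelated noise in the very band I will test. There is almost nothing shared to cancel. I would give up part of the response while mixing in the neighbors' own noise. Averaging 64 independent noise sources already makes a quiet reference, so I will keep the script's choice.

After repairing bad channels and referencing, I will average trials within each step and extract the 20 Hz amplitude. My z will be that amplitude minus the mean of the 13–18 and 22–27 Hz bins, divided by their standard deviation. Each participant's electrode will be the one with the top mean z across the stronger half of the contrasts. Going downward, I will report the last nonsignificant step where at least three of the four before it exceed 2.33.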